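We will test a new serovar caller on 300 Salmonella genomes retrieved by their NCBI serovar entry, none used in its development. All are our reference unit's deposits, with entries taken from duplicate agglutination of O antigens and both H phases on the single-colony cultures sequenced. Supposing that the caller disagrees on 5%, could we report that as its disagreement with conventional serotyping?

Overlap with training data is the usual objection, but these genomes had no part in development. More striking is that a database field supplies the expected answers. When such a field holds old software output, it may not reproduce, and the tool under test takes the blame. Stored SeqSero2 calls can differ from local ones by about the margin you suppose, for reasons unknown.

That problem requires the entry to be a computed prediction. Yours record antisera results from the very cultures sequenced, so they are exactly the comparator your claim names, and no software rerun could revise them.

Score against the entries as proposed. You could report 95% concordance with conventional serotyping for this panel, with a confidence interval.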